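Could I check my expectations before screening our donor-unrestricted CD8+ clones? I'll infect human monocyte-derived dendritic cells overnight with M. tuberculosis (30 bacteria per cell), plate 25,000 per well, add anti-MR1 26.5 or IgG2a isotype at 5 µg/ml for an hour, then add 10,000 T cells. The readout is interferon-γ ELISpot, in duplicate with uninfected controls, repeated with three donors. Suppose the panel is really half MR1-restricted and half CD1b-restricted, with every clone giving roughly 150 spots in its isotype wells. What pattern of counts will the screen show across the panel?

You should see the panel split into two clear groups. The MR1-restricted half will fall from about 150 spots with isotype to far fewer with 26.5, at a rough guess a few dozen or less, since blocking is often incomplete. The CD1b-restricted half will stay near 150 with either antibody. Uninfected wells should be close to background throughout.

The split comes from what the antibody covers. It binds MR1 on the infected dendritic cells and obstructs recognition by the T cell receptor, and an hour at 5 µg/ml is a reasonable blocking condition. CD1b presents its mycobacterial lipids independently of MR1, and monocyte-derived dendritic cells express plenty of it, so those clones will still see their antigen.

Could the antibody simply depress the dendritic cells, the T cells or the assay, and pull every clone down? It would have to do something that the same amount of IgG2a doesn't, because Fc receptor binding and added protein are shared with your isotype wells. There is very little MR1 on the cell surface, and coating it gives no obvious route to killing the cells or shutting down other presentation pathways. Nor should it interfere with interferon-γ capture. Besides, the CD1b clones meet the same antibody on the same dendritic cells, so their steady counts will show that presentation, secretion and detection all still work. I don't expect general suppression to blur the result.

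Duplicates will scatter by perhaps 10 to 20 percent, and absolute counts will shift between dendritic cell donors, so express each clone's count as a fraction of its own isotype wells. The same half of the panel should be blocked with all three donors, and the other half essentially untouched.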